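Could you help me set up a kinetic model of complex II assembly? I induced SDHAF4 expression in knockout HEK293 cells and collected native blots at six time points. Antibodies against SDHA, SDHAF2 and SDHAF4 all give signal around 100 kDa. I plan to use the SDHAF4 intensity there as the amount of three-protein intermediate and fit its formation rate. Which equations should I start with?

A quick fit could report the accumulation of unpartnered SDHAF4 as an assembly rate. This small disordered protein can self-associate into a 100 kDa species, particularly when overexpressed, while its SDHA complexes can run at 1.5 to 2 times their masses. Establish which band to quantify first.

1. Run dilutions of each purified protein on native and SDS gels. A ladder that collapses in SDS suggests self-oligomers.
2. Most importantly, reconstitute SDHA with each factor and with both, verify composition, and run them cold beside your time course. Reported positions vary between labs, so you need your own.
3. Probe entire lanes. If the SDHA standards containing SDHAF4 sit near 150 kDa, your lower band is probably SDHA–SDHAF2 overlapping SDHAF4 oligomers.
4. Check which band tracks SDHAF4 co-precipitation with SDHA, and fit that signal. Treat it as total SDHA-bound SDHAF4 unless you can distinguish the binary and ternary complexes.

If you later model the membrane subunits, match detergent and lipid or spike standards into your lysate before excluding any intermediate, since both affect mobility.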